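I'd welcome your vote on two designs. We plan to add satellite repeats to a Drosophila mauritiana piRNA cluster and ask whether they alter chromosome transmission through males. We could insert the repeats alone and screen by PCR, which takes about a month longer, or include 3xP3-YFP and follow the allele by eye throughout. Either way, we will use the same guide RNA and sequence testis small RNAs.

Besides the labour, your options differ in whether a strong promoter ends up living in the cluster. Small RNAs depend on their production route for their activity, and outside transcription may divert that route while leaving plenty to sequence. With YFP in place, you might get higher read counts and unchanged transmission, and decide mistakenly that the satellite RNAs are irrelevant.

In D. melanogaster, a resident marker can mask a cluster insert's effect despite overexpression. We know this from only one construct, and don't know why it happens, so I can merely suspect it in your species.

I would spend the month and insert the repeats alone. If screening proves impractical, use YFP between loxP sites, excise it with Cre, and cross Cre out. Check the allele by PCR, then repeat both sequencing and transmission assays beside the marked and parental lines before accepting any null. Use at least ten males per genotype.

Whichever route you take, back it up by increasing output from the endogenous satellite. Don't assume that a Kipferl mutant achieves this. It becomes evidence only when replicated sequencing finds more of those small RNAs in testes of the genotype used in your crosses.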